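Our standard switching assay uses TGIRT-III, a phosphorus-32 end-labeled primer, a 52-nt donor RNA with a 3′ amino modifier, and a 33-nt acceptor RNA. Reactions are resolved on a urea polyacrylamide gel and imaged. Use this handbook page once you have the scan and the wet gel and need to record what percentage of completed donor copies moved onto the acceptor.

1. Excise and sequence all longer bands without acceptor-dependent amplification. Even correctly sized products can arise from jumps onto or into blocked donors, or from free primer initiating at template ends.
2. Score each band's fraction of reads with properly primed, complete donor copies (c), and its fraction with such copies continuing into acceptor (a), because only these represent acceptor switching.
3. Report 100 × Σ(I × a) / [U + Σ(I × c)], where I is band intensity and U is completed, unswitched signal.
4. Cross-check against a no-acceptor lane, because this weighting is unvalidated.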